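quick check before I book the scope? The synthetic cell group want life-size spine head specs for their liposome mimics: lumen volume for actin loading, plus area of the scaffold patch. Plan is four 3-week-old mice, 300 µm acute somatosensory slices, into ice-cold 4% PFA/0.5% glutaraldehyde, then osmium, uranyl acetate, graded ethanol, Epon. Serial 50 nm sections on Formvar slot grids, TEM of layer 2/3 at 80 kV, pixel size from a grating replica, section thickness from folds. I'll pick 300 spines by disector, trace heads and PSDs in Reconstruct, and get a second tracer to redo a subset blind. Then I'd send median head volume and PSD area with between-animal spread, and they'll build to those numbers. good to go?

Let's imagine the liposomes get built exactly to our numbers and turn out to be the wrong size, even though both tracers agreed. Sampling is an unlikely culprit, because the disector avoids favouring large spines. The grating replica covers magnification, and the folds give us a reasonable section thickness. At 50 nm, most heads span several sections, so reconstruction error should be tolerable.

All of those checks, however, tell us how well we measured an object in resin, and the other group needs its size in life. Between the two come slicing, cold aldehydes, osmium, ethanol and Epon. Chilling and fixation can swell or distort spines, while dehydration and embedding generally shrink tissue. We cannot assume these effects cancel. As a rough illustration, 10–20% linear shrinkage removes about 20–35% of an area and 25–50% of a volume. Every mouse gets the same processing, so the between-animal spread could be reassuringly tight around a biased median.

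For a comparison between identically processed groups, we might accept that. Here, the absolute values set the actin load and scaffold patch size, so the error goes straight into the product. Even their ratio is unsafe, since area and volume scale differently. Measuring the slice before and after embedding would only partly help, because bulk shrinkage includes lost extracellular space, and a dense PSD need not contract like a watery head.

I'm fairly sure processing poses a real risk to the life-size claim, though much less sure of its magnitude, so I would book with two changes. First, we should measure live layer 2/3 head volumes in matched slices, using two-photon fluorescence of a cytosolic fill calibrated against a large dendrite or soma. Comparing distributions, while allowing for missed small spines, gives us an approximate volume correction. Second, we should send the corrected volume as a design range alongside the raw values, with PSD area explicitly labelled as a fixed-tissue measurement that may underestimate the living patch.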